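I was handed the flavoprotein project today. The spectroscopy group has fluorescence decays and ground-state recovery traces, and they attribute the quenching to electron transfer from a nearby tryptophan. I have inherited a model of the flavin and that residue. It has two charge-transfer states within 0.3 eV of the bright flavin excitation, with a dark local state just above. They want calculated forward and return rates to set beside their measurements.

My instinct is to treat the crowded excited states together and do the return step pairwise, since the ground state is far below. But I should look at the two-state expression first:

|V| = |ΔE Δq₁₂|/√[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Here Δq is the donor-minus-acceptor charge matrix, and the gap is in the numerator. If mixing adds a stray 0.04 e, a 2.5 eV gap and a denominator of 1.6 give me about 60 meV of artefact. That is how a return coupling could be inflated 30- to 100-fold while forward couplings stay within roughly threefold, up or down. Fairly pure charge-transfer character would not tell me I was safe.

So I need multistate fragment charge difference, and the ground state has to be in it.

First, I will rerun the excitations with an optimally tuned range-separated functional. Then I will fill in every element of Δq across the ground, charge-transfer and low-lying local states, keeping the bright flavin state.

Diagonalizing that matrix should give neutral vectors near 0 and charge-transfer vectors near ±2. I will rotate the adiabatic Hamiltonian into their basis and rediagonalize inside each group. What remains between groups gives my couplings. I must keep adding higher states until these stop drifting, paying most attention to the return step.

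For driving forces, I will relax the geometries and use state-specific solvation, since linear response can leave charge-transfer energies too high. Finally, each channel gets a Marcus–Levich–Jortner rate, and these go into a kinetic scheme with internal conversion. I need to confirm that the states are localized and weakly coupled for that to be valid.

Experience elsewhere is mixed, so this protein may show little effect. I will tabulate pairwise values alongside mine to find out. I will also compare with the recovery traces, remembering that errors in driving force or reorganization energy could produce accidental agreement.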